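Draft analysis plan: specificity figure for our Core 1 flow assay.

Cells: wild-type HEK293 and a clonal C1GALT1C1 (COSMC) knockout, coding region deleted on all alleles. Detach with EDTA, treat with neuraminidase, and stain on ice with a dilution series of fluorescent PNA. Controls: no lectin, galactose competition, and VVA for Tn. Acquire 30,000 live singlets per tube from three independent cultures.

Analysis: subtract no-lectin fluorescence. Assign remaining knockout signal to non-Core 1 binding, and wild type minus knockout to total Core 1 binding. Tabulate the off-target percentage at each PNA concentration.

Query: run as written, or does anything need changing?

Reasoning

The subtraction requires the knockout to have no Core 1 while retaining the same background binding as wild type. Deleting every coding allele rules out residual COSMC, EDTA preserves surface glycoproteins, and neuraminidase exposes sialylated Core 1 in both lines. PNA may also bind ganglio-series glycolipids, but these would properly count as non-Core 1 targets.

The weaker step lies between losing COSMC and losing the glycan. COSMC is a folding chaperone, and the enzyme that makes Core 1, C1GALT1, is still encoded and translated. Most of it misfolds and is degraded without its chaperone, but nothing here establishes that all of it does in this clone. A small active fraction could make some Core 1, which a multivalent lectin could detect after desialylation.

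Would the controls reveal that? VVA would stain brightly whether most or all O-glycans had become Tn. Galactose competes PNA off both Core 1 and other galactose-bearing ligands, and the no-lectin tube measures only autofluorescence. Three cultures of one clone would share the same residue. Every control could therefore pass while real Core 1 binding was tabulated as off-target. This would barely affect a qualitative staining comparison, but here the residual signal is the numerator of the reported percentage.

Residual Core 1 is a credible risk of uncertain size, enough to justify one change. Add a C1GALT1 knockout in the same HEK293 background, stain it identically, and use it as the baseline for the subtraction. If the two knockouts match, the original assignment is supported, whereas a brighter COSMC knockout would suggest remaining Core 1. Until that comparison is made, label the quantity as PNA binding remaining after COSMC deletion rather than as off-target binding.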